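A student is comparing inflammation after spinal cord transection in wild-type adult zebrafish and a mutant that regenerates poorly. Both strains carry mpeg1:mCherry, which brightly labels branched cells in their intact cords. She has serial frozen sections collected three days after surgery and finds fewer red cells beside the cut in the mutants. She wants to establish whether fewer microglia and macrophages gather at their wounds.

**1. Do the red counts settle her question?**

No. They reflect both cell number and reporter expression. Shortly after destructive retinal injury, many apparent macrophages are mCherry-negative, although essentially all leukocytes in healthy retina are positive. Good labelling in intact cord therefore proves little about the wound. The retinal evidence is narrow, so she must test for the same gap in cord.

**2. What should she count?**

She should immunostain for L-plastin, add DAPI, and tally every intact nucleus within L-plastin-positive cytoplasm over matched lengths of cord, ignoring swallowed pyknotic nuclei. Red signal must not be a condition for inclusion. Calculating 1 − (double-positive / L-plastin-positive cells) for each genotype then shows how much the reporter misses.

**3. When can she call those cells microglia and macrophages?**

She first needs Mpx and H&E on neighbouring sections, because L-plastin marks other leukocytes as well. Scarce Mpx staining and mostly irregular, vacuolated, debris-laden cells support that approximate description. If neutrophils are plentiful, she should subtract their density or report total leukocytes.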